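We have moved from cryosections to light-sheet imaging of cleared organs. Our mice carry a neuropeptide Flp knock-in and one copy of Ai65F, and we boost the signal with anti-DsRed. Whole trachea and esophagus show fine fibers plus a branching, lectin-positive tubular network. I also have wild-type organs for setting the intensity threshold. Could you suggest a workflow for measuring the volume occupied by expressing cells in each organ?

First, clear and scan trachea and esophagus from mice with one Ai65F copy and no Flp, using identical staining and acquisition settings. Your tubes are probably background, since this reporter can make tdTomato on its own in tracheal, gut and bladder vessels. Wild-type organs lack the reporter, so a threshold based on them will let that signal through.

Next, segment fibers and vessels separately in both genotypes. Exclude any class labeled in both, and reserve claims of present or developmental expression for Flp-dependent structures. The vascular pattern rests on qualitative observations from one laboratory, so let your own scans decide. If control vessels are dark, investigate yours as driver-dependent.

Finally, check what the cross misses before comparing volumes. Run in situ hybridization on the ganglia supplying each organ, and divide tdTomato-positive, transcript-positive neurons by all transcript-positive neurons. That fraction can be high in one ganglion and a small minority in another. Until you know it, call your measurement "Flp-dependent labeled volume."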